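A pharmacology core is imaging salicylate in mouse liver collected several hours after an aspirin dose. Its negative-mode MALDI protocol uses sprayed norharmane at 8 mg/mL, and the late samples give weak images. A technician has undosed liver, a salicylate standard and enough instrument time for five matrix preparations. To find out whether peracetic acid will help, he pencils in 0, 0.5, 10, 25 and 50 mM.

**1. His first step should be to regroup the levels closely, at 0, 2, 3, 4 and 5 mM. Why?**

With 10 mg/mL norharmane, the additive helps only near 5 mM. It has little effect at 1 mM and costs signal at 10 mM, so his draft would probably show no benefit. Preserving the molar ratio gives 0.5 × 8 = 4 mM. That conversion has not been validated, so he covers both 4 and 5 mM, adding 7 mM later if intensity is still climbing.

**2. How should he score the preparations?**

He dries identical droplets of 1 mM salicylate on undosed liver in triplicate and sprays over them. He then divides each mean intensity at m/z 137.02 by the control mean. An improvement counts only if it is larger than the disagreement among replicates.

**3. Suppose two levels score alike. Which should he adopt?**

He should inspect the crystals on the liver with polarized light, because good response accompanies a fine, uniform layer and excess additive produces coarse patches. If both coatings look good, the lower level leaves more room for error.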